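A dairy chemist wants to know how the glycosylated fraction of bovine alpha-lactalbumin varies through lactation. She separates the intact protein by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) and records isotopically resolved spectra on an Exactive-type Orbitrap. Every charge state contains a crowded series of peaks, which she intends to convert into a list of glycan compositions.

A glycoform of mass M carrying z protons appears at M/z + 1.007. If n TFA molecules stay attached as the droplet dries, it appears at

m/z = (M + n × 113.993)/z + 1.007.

One glycoform therefore becomes several peaks. Let Iₙ be the sum of the three strongest isotopes across the three strongest charge states. The adduct ratio is R = (I₁ + I₂ + I₃)/I₀, so only about 1/(1 + R) of the signal remains at the true mass.

Lowering R requires either detaching the acid or removing its supply. Detachment takes energy, yet in-source collision-induced dissociation can leave R unchanged even at 100 V. All Ion Fragmentation at just 10 eV can lower it about tenfold, possibly because the nitrogen-filled collision cell transfers energy better. The settings share no common scale, so enable the latter first.

Diluted or blended TFA still supplies adducts. If some chromatographic resolution can be spared, also substitute 0.05% difluoroacetic acid completely, replacing 113.993 with 96.002. R should then approach zero.

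These expectations have little testing behind them. Measure R in triplicate with and without activation, and check for increased sialic acid loss at 291.095 Da.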